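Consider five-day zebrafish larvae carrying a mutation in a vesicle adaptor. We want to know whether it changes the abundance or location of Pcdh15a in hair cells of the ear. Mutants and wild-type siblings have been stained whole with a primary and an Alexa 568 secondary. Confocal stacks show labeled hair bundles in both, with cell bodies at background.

A compartment's content is roughly its arrival rate multiplied by residence time. Protein that passes quickly through the cell body but lingers in bundles will therefore be sparse in one and concentrated in the other.

With conjugated secondary, signal is approximately gain × concentration + background. If gain × concentration is below the noise in wild-type cell bodies, any reduction is invisible. Residual delivery can meanwhile keep mutant bundles labeled.

We therefore need more gain, which an enzyme supplies by depositing many fluorophores per antibody. Following primary, washing, postfixation and reblocking, bind biotinylated secondary (1:250, overnight, 4°C), attach preformed avidin-biotin-peroxidase (1:100 each, azide-free, 25 minutes), and supply fluorescent tyramide (1:50, 20 minutes). Wash between stages and stop with cold Tris-saline-Tween.

Deposition saturates, so find conditions that reveal wild-type cell bodies before saturation, apply them to both genotypes, and report only relative differences. Assess bundles with parallel Alexa staining. Background also gains, so include Pcdh15a-deficient and no-primary larvae. This reasoning does not guarantee success for Pcdh15a, so compare the two stains directly.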